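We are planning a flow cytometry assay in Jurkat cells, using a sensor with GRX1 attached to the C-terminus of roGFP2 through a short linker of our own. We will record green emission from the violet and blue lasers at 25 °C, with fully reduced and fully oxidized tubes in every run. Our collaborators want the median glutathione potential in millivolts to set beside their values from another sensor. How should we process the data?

Titrate the very construct you built, and use its midpoint for the conversion. The familiar −280 mV is for free roGFP2. An N-terminal GRX1 fusion titrates roughly 10 mV more negative as purified protein, so the borrowed value may make its potentials that much too oxidizing. The behavior of your orientation and linker isn't established, so treat a shift as something to check for.

Equilibrate your purified sensor and free roGFP2 in parallel for 2–3 hours in degassed DTT redox buffers (standard potential −323 mV, pH 7.0, 25 °C). Derive the degree of oxidation, OxD, from each protein's own endpoints, and fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] for the midpoint E°′. Make sure it is stable against time, starting state and buffer strength.

On the cytometer, calculate OxD from the control tubes, insert your midpoint, and subtract 59.16 × (pH − 7) mV. This approach is workable, though it has not been shown to improve accuracy in cells. Send your collaborators the midpoint and pH with every potential, and ask for theirs.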